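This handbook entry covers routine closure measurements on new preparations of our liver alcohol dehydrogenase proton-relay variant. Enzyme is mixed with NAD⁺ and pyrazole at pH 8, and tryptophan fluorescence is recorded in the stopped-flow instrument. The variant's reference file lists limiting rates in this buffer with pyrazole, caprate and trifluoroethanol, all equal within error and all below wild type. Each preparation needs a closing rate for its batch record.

1. Confirm that your conditions match the reference file. Relay mutations can slow a first-order step after the trapping ligand binds, creating a plateau that resembles slow closure. That problem makes chemically different traps disagree. These three agree, so the standard pyrazole assay is adequate.

2. Load enzyme in one syringe and NAD⁺ with pyrazole in the other, so that closure begins only on mixing. Aim for about 2 µM sites.

3. Excite at 295 nm and collect at 320–340 nm, because tryptophan quenching reports the conformational change.

4. Vary both ligands and fit each trace to an exponential, since one concentration pair cannot establish saturation.

5. Obtain the limiting rate from k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), where A is NAD⁺ and L is pyrazole. Omit the K_ia term if the data cannot define it.

6. Fit the complete curves globally for closing and reopening constants, because k_lim need not equal the closing constant. Enter the values and the model in the batch record. No additional ligands are needed.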